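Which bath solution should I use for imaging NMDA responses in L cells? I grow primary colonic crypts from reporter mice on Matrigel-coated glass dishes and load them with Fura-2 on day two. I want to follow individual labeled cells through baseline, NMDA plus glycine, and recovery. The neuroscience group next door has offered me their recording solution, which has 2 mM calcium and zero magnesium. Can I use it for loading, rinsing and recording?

Nearly everyone would reach for that solution first, because removing Mg²⁺ unblocks NMDA receptors. With established crypts, however, it can cause rapid detachment despite the calcium. Tolerance in neurons or GLUTag cells is no guide. A lifting crypt drifts out of focus or washes away, and ratio imaging cannot rescue that.

Load and rinse with 1.2 mM Mg²⁺, and record in it too unless a pilot supports less. The evidence is one laboratory's unquantified observation, so test spare dishes at 1.2, 0.6, 0.3 and 0.1 mM, using your real flow rate and recording time. Count crypts in the same fields beforehand and afterwards. Pick the lowest concentration at which attachment, LDH leakage, baseline ratio and positive-control responses resemble those at 1.2 mM.

If no reduction works, try mild KCl depolarization, with a KCl-only control because it raises calcium itself. Check every recording for movement and cell loss. Finally, do not read a flat trace as proof that receptors are absent. Even at 0.3 mM, a neuronal estimate leaves only about a fifth of channels unblocked at −60 mV.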